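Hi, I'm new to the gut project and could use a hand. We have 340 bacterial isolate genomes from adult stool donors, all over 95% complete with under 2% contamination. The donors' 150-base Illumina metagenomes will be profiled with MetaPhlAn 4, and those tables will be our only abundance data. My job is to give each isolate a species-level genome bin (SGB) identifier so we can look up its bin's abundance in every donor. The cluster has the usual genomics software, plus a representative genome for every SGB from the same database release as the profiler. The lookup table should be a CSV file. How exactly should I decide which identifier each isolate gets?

The identifier serves as a key into MetaPhlAn tables, so it must name the row where an isolate's reads would be counted. SGBs are clusters at roughly 5% genomic distance, which suggests taking the nearest representative above 95% nucleotide identity. MetaPhlAn, however, detects each bin through up to about 200 marker genes, only a few percent of a typical genome. The two criteria should usually agree, but near a boundary the closest representative need not belong to the bin whose markers the isolate carries. Some close SGBs are also reported together as a group, so a valid representative identifier may have no row of its own.

Passing the isolates through the profiler addresses both risks, provided it is affordable. A 4 Mb genome cut into 150-base reads every 15 bases gives tenfold coverage and about 270,000 reads. All 340 genomes therefore yield about 90 million reads, comparable to a few stool metagenomes.

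Genome quality is not limiting. At over 95% completeness, only about ten of 200 markers would be lost to assembly gaps, leaving far more than detection requires. Contamination below 2% should rarely supply enough foreign markers to call a second bin. Error-free artificial reads are also acceptable, since Illumina error is generally smaller than the strain divergence that mapping already tolerates.

Cut each genome into 150-base reads at 15-base steps and profile it with the donors' exact MetaPhlAn version, database and settings. Assign the top t__SGB label verbatim, including any group suffix, when it holds at least 90% of classified abundance. Otherwise record ambiguous, or unassigned if nothing is detected. Export isolate, identifier, share, status and database release as CSV. The cutoff is a judgment, but most isolates should resolve cleanly.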